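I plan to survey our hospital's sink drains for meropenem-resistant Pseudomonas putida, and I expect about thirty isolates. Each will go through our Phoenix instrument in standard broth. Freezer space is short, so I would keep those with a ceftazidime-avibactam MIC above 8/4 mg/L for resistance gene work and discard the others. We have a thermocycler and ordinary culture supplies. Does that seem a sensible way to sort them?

Sort them by PCR for NDM, VIM and IMP. These are metallo-β-lactamases, which avibactam does not inhibit, yet on Phoenix some Enterobacterales and P. aeruginosa with working NDM or VIM test susceptible. If P. putida behaves likewise, your rule would discard isolates you particularly want.

1. Run PCR on every meropenem-resistant isolate, whatever its ceftazidime-avibactam MIC.
2. Suspend each carrier in two tubes of tryptic soy broth, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, alongside known positive and negative controls.
3. Transfer the disks to a lawn of E. coli ATCC 25922 for 18 hours. A small or absent zone without EDTA, enlarged by at least 5 mm with it, indicates a working metallo-β-lactamase.
4. If that pattern is missing, consider masking by a serine carbapenemase and sequence for a broken gene. Confirm any defect, since it could be a sequencing artifact.

Freeze every carrier, and mark any low ceftazidime-avibactam MIC among them as unreliable.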